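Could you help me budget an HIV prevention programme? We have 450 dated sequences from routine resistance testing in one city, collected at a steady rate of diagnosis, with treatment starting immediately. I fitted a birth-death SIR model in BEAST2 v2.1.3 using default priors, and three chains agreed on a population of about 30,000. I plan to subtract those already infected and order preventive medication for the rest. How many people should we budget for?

Your sequences are the sampled ends of transmission chains, and their tree branches roughly when infections passed between people. Early branching reflects βN, the per-pair transmission rate times population size, so a large population with slow transmission resembles a small one with fast transmission.

Your budget depends on N alone. With your settings, BEAST2 can overstate N around fivefold and understate β around tenfold, even when chains agree. Why the errors run that way is unknown. Before ordering, cross-check with approximate Bayesian computation (ABC) on tree shape, which tends to recover both much better.

1. Infer a bifurcating maximum-likelihood tree, then root and time-scale it with the collection dates.
2. For each proposed parameter set, simulate ten SIR trees and randomly prune them to 450 tips.
3. Ladderize every tree and rescale it to a mean branch length of one.
4. For each pair of internal nodes, one observed and one simulated, compute Δ = 0.35·exp(−d²/2)(1 + Δleft)(1 + Δright), where d² totals the squared differences between corresponding child branches. Use zero for tips or unmatched child configurations. Add these to get K.
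5. Let k be the mean of K(A,B)/√[K(A,A)K(B,B)] over the ten comparisons.
6. With uniform priors and symmetric proposals, accept moves with probability min(1, exp[2(k_new − k_old)/τ]). Run about 10,000 steps, using τ = 0.01 + 0.01·exp(−0.0025t) at step t.
7. Plot N against β for both methods. Similar products, with BEAST2 giving higher N, suggest this bias.
8. Run both pipelines on simulated alignments with known parameters. Support is thin and findings differ between labs, so do not simply divide 30,000 by five.

Budget from the better-validated range for N, minus those ever infected, remembering that the model assumes homogeneous mixing. Retain BEAST2's removal and sampling rates, for which ABC is less accurate.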